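Why would a protein carrying a purification tag ignore the column built to bind it? Histidine-tagged proteins joined to positively charged peptides sometimes do, perhaps because clumping or other proteins conceal the tag. Incubating the crude extract with the detergent sarkosyl helps. In general, having a handle does not guarantee being caught by it.

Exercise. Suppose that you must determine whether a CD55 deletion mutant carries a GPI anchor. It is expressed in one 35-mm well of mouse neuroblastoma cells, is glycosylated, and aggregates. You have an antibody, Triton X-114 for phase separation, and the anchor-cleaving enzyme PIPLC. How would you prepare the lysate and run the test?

Solution. Sorting here depends on one small group in a clumped sample, and a buried group cannot bind. The lipid is our handle and the detergent phase our column. Aggregated protein can therefore remain substantially aqueous and look unanchored, probably because its lipid is enclosed. A native aliquot, run for comparison, will show whether this mutant does so.

Treat before sorting: mix 120 µL lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114.

The column analogy cannot tell you that PIPLC fails in the resulting 0.5 M guanidine. Separate at 37°C, remove the aqueous layer, and add 550 µL of the 0.1% buffer to the detergent phase. Chill until clear, incubate with or without 8 U PIPLC for 2.5 hours at room temperature, and look for loss from the detergent on separating again.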